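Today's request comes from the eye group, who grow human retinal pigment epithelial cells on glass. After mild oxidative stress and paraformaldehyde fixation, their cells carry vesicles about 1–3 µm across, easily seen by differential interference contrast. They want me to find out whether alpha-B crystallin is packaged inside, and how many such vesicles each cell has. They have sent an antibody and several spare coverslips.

My first concern is getting antibody in without knocking the vesicles off. On fixed macrophages, 0.01% SDS combined with 0.004% Triton X-100 is enough to remove them, so I won't trust a conventional 0.1% Triton step here.

I'll borrow the gentler macrophage conditions, which are 0.0015% SDS and 0.0006% Triton in PBS, left on for 8 minutes at room temperature and followed by one slow rinse. Nothing afterward will contain detergent.

I don't know that this transfers to epithelium, so the spares go first. Dividing transmitted-light vesicle counts per cell after staining by the starting counts will give me retention. Isotype and no-detergent coverslips will tell me whether the internal signal is convincing. If it is dim, I'll edge the concentrations upward, keeping well below the stripping mixture, which is only about sevenfold stronger.

Then I can count confocal stacks, accepting vesicles above 0.5 µm without DAPI-positive fragments. Macrophages can lose roughly half even with this handling, so the eye group will get minimum counts alongside my own retention estimate.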